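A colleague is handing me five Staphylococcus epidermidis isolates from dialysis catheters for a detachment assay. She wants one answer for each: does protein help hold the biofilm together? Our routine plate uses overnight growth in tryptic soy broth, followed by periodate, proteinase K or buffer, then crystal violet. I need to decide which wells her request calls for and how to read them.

Would periodate's blind spot matter here? It can spare biofilms that depend on the polysaccharide PNAG, though not every lab finds this. Before calling anything protein-only, I'd have to check it against dispersin B, which digests PNAG.

But she's asking only whether protein contributes, and that answer never rests on periodate. A mixed matrix would still be a yes. I'll use the usual proteinase K, 100 µg/ml for two hours at 37°C, against matched buffer wells, and answer yes wherever staining falls by more than the replicates vary.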